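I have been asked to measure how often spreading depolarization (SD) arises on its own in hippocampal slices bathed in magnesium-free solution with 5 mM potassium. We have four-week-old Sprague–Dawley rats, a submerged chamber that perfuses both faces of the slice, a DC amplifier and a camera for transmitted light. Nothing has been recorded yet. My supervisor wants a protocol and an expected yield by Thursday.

My first thought was that tissue this young and excitable would give plenty of SD. But species and chamber largely decide that, and submerged rat slices give little or none, even at three weeks and with two-sided flow. I should expect seizure-like events (SLEs) in about three quarters of ours. Mouse slices give SD roughly 80% of the time with two-sided flow, and 20% with flow above only.

So the preparation has to be settled first. If we need spontaneous SD on this rig, I will ask for mice. If we need SD in rats, we need a true interface chamber or a focal potassium trigger, though triggering gives up the question of spontaneity. If nothing can change, SLEs become my primary outcome and I log SD as an exception.

I will cut 350 μm horizontal slices and perfuse at 32°C and 5–7 mL/min. The electrode goes in CA3, where SD usually starts, since CA1 misses about half in mice. I will record for a full hour, as first events in mice take around 35 minutes.

Both events begin with similar bursts, so I will separate them by DC shift and optical spread. In mice, an SLE is a burst train above 1 Hz lasting about 40 seconds, with a shift near −0.7 mV and an almost simultaneous 2–4% brightening across subfields. SD gives about −3 mV and roughly 15% brightening that travels at 3–4 mm/min. I will set cutoffs from our own distributions and score both events in every slice.

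If I see no SD, I will run mouse slices as a positive control and report a 95% upper bound of about 3/n for n slices, noting that clustering by animal raises it. The expected rates rest on limited evidence, so I will pilot our strain before promising a yield.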